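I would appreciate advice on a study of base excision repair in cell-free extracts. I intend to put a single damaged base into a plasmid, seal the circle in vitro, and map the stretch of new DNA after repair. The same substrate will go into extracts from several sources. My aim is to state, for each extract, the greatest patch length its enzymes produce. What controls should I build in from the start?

Build in a negatively supercoiled version of the substrate. Sealing in vitro gives relaxed DNA, whose longest patch can fall well short of what the enzymes can make. In Xenopus egg extract, supercoiling turns a uracil substrate with a two-nucleotide ceiling into one where about two-thirds of patches are longer. In HEK293 extract the effect can be slight, so test each source. If supercoiling acts by changing protein assembly before incision, that would explain why it matters even though the cut releases it.

1. Halve one ligated preparation. Treat 150 µg, at about 1.5 µg/µl, with 0.5 µl of Supercoil-It HS gyrase in 1× buffer for three hours at 37°C. Omit the enzyme from the other half.

2. Phenol-chloroform extract and precipitate both, then confirm their topologies on an intercalator-free gel.

3. Assay replicates at matched concentrations, initially 150 nM plasmid and 1.5 µg/µl extract protein for about an hour, and verify complete repair.

Report both distributions wherever they differ beyond scatter. Wherever they coincide, carry on with relaxed plasmid for that extract, lesion and sequence.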